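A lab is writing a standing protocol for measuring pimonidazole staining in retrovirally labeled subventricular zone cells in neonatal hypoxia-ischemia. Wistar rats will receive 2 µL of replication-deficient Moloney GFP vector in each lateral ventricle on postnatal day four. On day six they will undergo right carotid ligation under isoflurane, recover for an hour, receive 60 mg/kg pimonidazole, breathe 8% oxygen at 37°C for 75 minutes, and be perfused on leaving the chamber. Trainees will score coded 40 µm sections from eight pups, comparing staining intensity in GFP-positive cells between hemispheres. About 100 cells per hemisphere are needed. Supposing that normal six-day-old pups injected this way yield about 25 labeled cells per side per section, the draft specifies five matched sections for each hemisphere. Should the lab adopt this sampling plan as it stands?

Five sections at 25 cells each give us about 125 cells per hemisphere, so we can lose 20% before dropping below 100. That yield comes from normal pups, and we need to ask whether the ligated side could lose that much by the time of perfusion.

Hypoxia-ischemia does kill subventricular progenitors, and the dividing cells that a Moloney vector labels include vulnerable ones. But we perfuse only about two and a quarter hours after ligation, and ligation alone causes little injury, so the damaging period is the final 75 minutes. Death and clearance mostly unfold over many hours to days. Some cells may be injured at fixation, but it is unlikely that a fifth will have vanished. Altered division or migration has similarly little time to act, given a typical cell cycle of half a day or more.

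Could the cells be present but invisible? GFP needs oxygen to form its chromophore, which might make us miss the most hypoxic cells. However, mature GFP stays fluorescent without oxygen and typically has a half-life of about a day. Only protein made around the exposure is affected, a small share of what has accumulated since injection two days earlier. Quenching by tissue acidosis should reverse in buffered solutions. Pimonidazole adducts form during hypoxia and survive fixation, so immediate perfusion suits the readout.

Swelling could spread cells out, but it would take a 25% increase in volume to reduce their density by 20%, which is implausibly large this early.

Our average also leaves out variation. Counting noise on 125 is about 11 cells, and differences between injections will add to that. Yet even a hemisphere yielding 80 cells would have a standard error only about 12% larger than one yielding 100. We are measuring intensity, with eight pups as paired replicates, so an occasional shortfall costs little, and the sections are already matched and coded.

We can be fairly confident that the normal yield will carry over to this time point. The lab should adopt five matched sections per hemisphere as drafted.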